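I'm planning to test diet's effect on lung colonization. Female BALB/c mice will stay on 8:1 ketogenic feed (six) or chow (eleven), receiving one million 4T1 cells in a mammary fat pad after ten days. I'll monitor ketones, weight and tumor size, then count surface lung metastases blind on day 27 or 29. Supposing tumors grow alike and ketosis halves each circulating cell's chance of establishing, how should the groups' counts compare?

A surface count reflects how many cells reach the lung, what fraction establish, and how many colonies grow large enough to see. With similar primary tumors, it is reasonable to assume similar shedding, so halving establishment should carry through to the count.

Crowding could hide that difference if nodules merged in the chow group. That requires a heavily covered surface, whereas spontaneous 4T1 spread at four weeks usually gives roughly a handful to several dozen separate nodules. Occasional merging would only slightly narrow the gap.

Something other than establishment could also change what you see. 4T1 fills the lungs with granulocytes, but that infiltration is mostly diffuse and unlikely to pass for discrete raised nodules. Slower colony growth could leave more deposits below visible size, although equal primary growth gives little reason to expect it. Two extra days can reveal more nodules, so split both diets across days 27 and 29. With that balance, an ineffective diet should give similar counts.

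Under your supposition, the ketogenic mice should average about half as many surface metastases per mouse, for example 15 against 30. The unequal group sizes affect precision without changing that expectation. Individual counts will probably overlap, and with a rough between-mouse variation of 50 to 60%, your observed ratio could fall anywhere from about 0.3 to 0.9, centered on one half.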